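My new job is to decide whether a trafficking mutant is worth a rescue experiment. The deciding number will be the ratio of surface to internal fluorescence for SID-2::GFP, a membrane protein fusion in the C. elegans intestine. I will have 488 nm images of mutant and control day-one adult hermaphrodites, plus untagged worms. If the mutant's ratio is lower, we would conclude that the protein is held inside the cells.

Most people would measure live worms straight away, but autofluorescent gut granules would inflate my denominator and could imitate retention. In day-one adult C. elegans hermaphrodites, brief 95°C fixation removes most visible gut autofluorescence, and SID-2 fusions keep their brightness and position.

I will split tagged and untagged worms into live and fixed groups of about five. I will first try 1 ml of 95°C water, without levamisole, for a few seconds to a minute, then cool promptly. Imaging will be on one day with identical acquisition and display settings. Untagged worms will reveal the background. For both genotypes, I will compare live and fixed ratios in granule-free regions, remembering that heat rounds the lumen.

My labmate asks, "How far can you trust that, and what if it goes wrong?"

A preserved pattern does not guarantee a preserved ratio. If background lingers, I will try different heating and retest. If the ratios disagree, I will measure live and try separating the signals optically. If they agree and background falls, fixed worms will decide the rescue experiment.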